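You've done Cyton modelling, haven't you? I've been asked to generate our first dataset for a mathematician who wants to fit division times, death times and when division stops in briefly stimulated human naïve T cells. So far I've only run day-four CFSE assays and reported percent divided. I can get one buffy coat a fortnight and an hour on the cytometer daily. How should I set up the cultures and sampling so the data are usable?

I haven't run these experiments myself, but what Cyton fitting needs is the absolute number of live cells in each generation over time, from before the first division until well into the decline. Percent divided can't separate division from death.

Isolate naïve CD4 or CD8 cells by negative selection, check CD45RA and CCR7 purity, and label with 5 µM CellTrace Violet. Start with CD3/CD28 beads at 1:1 and 100 U/mL IL-2 for 42 hours, then remove the beads magnetically, wash twice, and plate 10,000 to 20,000 cells in 200 µL per round-bottom well. Count before and after washing so handling losses aren't fitted as death. Use triplicates, a separate plate per harvest, PBS in the edge wells, and unstimulated controls for generation zero.

Control IL-2, because the cells' own production makes division depend on density. To measure what the initial stimulus alone buys, replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab (anti-CD25) and 31.6 U/mL IL-2. Blockade alone leaves too few cells for reliable late estimates, and with CD25 blocked this dose supports survival without extending division. Include plain-medium wells, since controlling IL-2 can hide donor differences in survival. Excess IL-2 without blockers, around 100 U/mL replenished on a fixed schedule, also controls the density effect but prolongs division.

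Harvest at zero and daily through day seven, then on days eight and ten, recording actual times. First divisions usually begin around day two, so split your hour between morning and evening on days two and three if you can. About 18 to 24 tubes per hour is realistic. Add 10,000 well-vortexed counting beads and propidium iodide directly to each well, mix, and acquire without washing, aiming for at least 1,000 beads and several thousand live cells.

Use the first buffy coat as a pilot at two densities, checking that division stops within the seven or so generations you can resolve. If it doesn't, shorten the stimulus. The IL-2 dose may need adjusting, so check against blockers-only wells that it improves survival, and reduce it if it adds divisions. Give the mathematician unaveraged counts by well, time and generation, and have them fit the pilot before you repeat it in at least three donors.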